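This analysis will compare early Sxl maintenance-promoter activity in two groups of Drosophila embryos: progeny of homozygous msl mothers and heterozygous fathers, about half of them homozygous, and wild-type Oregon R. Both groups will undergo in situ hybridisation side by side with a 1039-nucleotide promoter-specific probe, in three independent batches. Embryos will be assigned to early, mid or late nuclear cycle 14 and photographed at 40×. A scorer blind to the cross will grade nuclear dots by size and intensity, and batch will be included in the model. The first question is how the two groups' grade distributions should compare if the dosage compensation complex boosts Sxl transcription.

Nuclear dots mark nascent transcripts at the X-linked Sxl locus, so their size and intensity give a semi-quantitative reading of maintenance-promoter activity. Females can show two dots per nucleus and males one. Because activity changes through cycle 14, grades will be compared within each stage.

Staining also varies between embryos, and a poorly hybridised embryo could resemble one with low transcription. To create a false group difference, however, poor staining would have to fall repeatedly on the mutant cross. With the same probe, side-by-side processing, three independent batches and batch in the model, it should mainly add scatter to both groups, and blinding keeps grading even-handed.

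If the complex boosts Sxl transcription, the msl progeny should therefore shift towards smaller, fainter dots than stage-matched Oregon R, probably most clearly as the promoter first switches on. All lack the functional maternal product, so the shift may involve the whole group, with the homozygous half potentially weakest. A downward shift that recurs across batches will be read as support for the complex promoting early Sxl transcription.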